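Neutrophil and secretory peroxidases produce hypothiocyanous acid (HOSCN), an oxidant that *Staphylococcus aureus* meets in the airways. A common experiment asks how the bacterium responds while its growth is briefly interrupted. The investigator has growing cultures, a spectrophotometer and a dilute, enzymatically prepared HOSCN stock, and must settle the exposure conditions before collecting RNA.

Begin in LB. One might expect rich broth to quench the oxidant and thiol-poor RPMI to preserve it, yet *S. aureus* is more sensitive in LB. There, about 135–250 µM stalls growth for one to two hours before recovery. In RPMI with iron and glutamine, even 250 µM does little, so a dilute stock may never reach an effective dose.

Grow three independent LB cultures to an OD540 of 0.5, holding density constant because cells detoxify HOSCN. Split them and add fresh, enzyme-free, quantified HOSCN at 0, 95, 135, 175 and 250 µM, equalizing volumes with buffer. Follow growth for four hours and select a delay that outlasts sampling, typically 175 µM for a 30-minute harvest. Confirm that viable counts have not dropped and that the reductase gene *merA* is induced.

The medium effect is unexplained, and the evidence is limited to strain COL. Titrate again for another strain, density, medium or oxidant. If RPMI is essential, first try the highest dose in both media using one batch.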